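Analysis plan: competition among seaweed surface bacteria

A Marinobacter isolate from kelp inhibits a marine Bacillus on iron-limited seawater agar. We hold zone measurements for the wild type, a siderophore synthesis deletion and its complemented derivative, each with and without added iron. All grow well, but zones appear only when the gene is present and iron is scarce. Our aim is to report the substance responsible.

Deletion and iron supplementation both switch off the same pathway, so their agreement cannot distinguish the siderophore from another product that relies on its machinery or signalling. We will therefore base identification on further measurements.

The primary test will use purified siderophore, checked by HPLC for accompanying metabolites. We will measure how much the wild type makes and apply doses below, at and above that level to the original Bacillus and agar. Solvent and iron-saturated siderophore will serve as controls.

We will also measure production and activity in several low-iron media, comparing extracts on a single agar to keep indicator sensitivity constant. Plentiful siderophore in an inactive extract will count as evidence that it is insufficient. Wild-type and mutant cultures will be fractionated in parallel, and every fraction assayed, including the aqueous and most hydrophobic ones.

We will name the siderophore only if realistic doses reproduce the zone and the activity purifies with it. Otherwise, we will report an unidentified inhibitor that requires the gene and low iron.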